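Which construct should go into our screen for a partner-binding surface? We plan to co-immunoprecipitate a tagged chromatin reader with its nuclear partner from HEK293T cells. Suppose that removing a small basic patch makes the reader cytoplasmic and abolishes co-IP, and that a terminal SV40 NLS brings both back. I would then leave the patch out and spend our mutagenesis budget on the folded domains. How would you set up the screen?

A co-IP band appears when two proteins end up in a complex that survives washing, whether they touch or are linked by something else. Your rescued band would come from a protein carrying a new basic motif, so it cannot clear the old one. With tagged Arabidopsis VIN3 and VAL1 overexpressed in HEK293T cells, even a distant NLS restores the deletion's co-IP, yet one substitution in the native motif removes most or all co-IP from a protein that is still nuclear. If your pair behaves similarly, the screen would omit a residue that matters.

Test the patch first. In the full-length reader, with no extra NLS, put alanine at position three of the four-residue NLS core, where importin is most tolerant. Verify nuclear localization by imaging, then repeat the co-IP beside wild type, the deletion, the rescue and tag alone, with matched inputs.

Loss of co-IP in a well-expressed nuclear mutant makes the patch a priority for direct binding tests. Normal co-IP leaves its role open. Either way, build the screen on the native protein and keep the patch among your candidates.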